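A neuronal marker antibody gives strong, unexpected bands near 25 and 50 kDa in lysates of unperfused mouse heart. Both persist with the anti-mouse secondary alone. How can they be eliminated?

Those bands are almost certainly the light and heavy chains of endogenous mouse IgG, which your anti-mouse secondary detects directly. The cleanest fix is a rabbit primary with an anti-rabbit secondary cross-adsorbed against mouse IgG. This works with your existing lysates, and good rabbit antibodies are available for most neuronal markers.

If you need to keep the mouse primary, these are the options in the order I would try them.

1. Use a secondary that prefers native IgG, such as mouse TrueBlot, starting at about 1:1000. It recognizes the intact primary while largely ignoring denatured chains. Reduce the samples thoroughly with fresh 50 to 100 mM DTT at 95°C for 5 to 10 minutes.

2. Use a primary directly conjugated to HRP or a fluorophore. This removes the secondary altogether, at some cost in sensitivity.

3. Choose a chain-specific secondary to clear the region you need. An Fc-specific one removes the 25 kDa band and suits PGP9.5. A light-chain-specific one removes the 50 kDa band and suits beta III tubulin or TH.

4. Deplete the lysate with protein G beads for about an hour at 4°C before adding sample buffer. Depletion is often incomplete, so treat all samples alike and measure protein again afterward.

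For future hearts, perfuse with 10 to 20 mL of cold PBS until the tissue pales. This reduces the bands considerably, although interstitial IgG remains. Extra blocking or washing will not help much, because the secondary is binding its intended antigen.

Check the fix on a split membrane, with and without primary, including brain lysate as a positive control. If your target runs near 25 or 50 kDa, repeat any earlier quantification, since it probably included IgG. If it is PGP9.5 and you want to measure innervation, count fibers on sections instead, because cardiomyocytes also make this protein and probably supply most of the true band.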